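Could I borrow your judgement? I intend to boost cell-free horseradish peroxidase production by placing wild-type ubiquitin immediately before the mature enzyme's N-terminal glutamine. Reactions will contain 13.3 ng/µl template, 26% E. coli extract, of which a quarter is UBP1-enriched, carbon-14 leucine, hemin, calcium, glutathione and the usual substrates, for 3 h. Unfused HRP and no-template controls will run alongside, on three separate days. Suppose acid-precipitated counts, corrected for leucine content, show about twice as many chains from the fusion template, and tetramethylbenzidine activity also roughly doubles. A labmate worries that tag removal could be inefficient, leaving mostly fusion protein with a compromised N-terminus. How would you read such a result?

UBP1 recognises folded ubiquitin and cuts directly after its last glycine, caring little about the next residue unless it is proline. Glutamine should be fine. The ubiquitin sequence can give translation a better start, and cleavage then exposes the mature HRP N-terminus. With enriched extract making up about 6.5% of the reaction and three hours available, I'd expect most chains to be processed.

Still, suppose your labmate is right and most remain fused. Would that mislead you? The counts wouldn't change, because acid precipitates both the intact fusion and the two cleavage products. You use the leucine content of the whole fusion either way, so twice as many chains still means twice as many.

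The real cost would come if retained ubiquitin impaired folding, heme loading or catalysis. In that case, counts would rise while activity lagged behind. But your TMB activity doubles too, so average activity per chain is about the same as for unfused HRP. For a largely inactive fusion to produce that, the cleaved minority would need to be several times more active per chain, by just enough to match the counts. That is a strained explanation. More simply, either the tag comes off or what remains does little harm, and both leave you with more working enzyme. The no-template reactions cover background from hemin and extract, and three separate days show whether the gain is reproducible.

I wouldn't quote a cleavage percentage from these data. If you ever need one, an autoradiograph would separate the roughly 42 kDa fusion from 34 kDa HRP, but your yield conclusion doesn't depend on it. I'd read the result as a real, roughly twofold increase in active HRP production, with no apparent loss of activity per chain.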